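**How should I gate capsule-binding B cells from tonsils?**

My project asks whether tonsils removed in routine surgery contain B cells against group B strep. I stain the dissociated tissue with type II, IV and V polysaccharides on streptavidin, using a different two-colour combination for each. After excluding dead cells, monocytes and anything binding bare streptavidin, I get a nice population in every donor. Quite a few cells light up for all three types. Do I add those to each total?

**Best answer:** No, restain first. All three capsules display sialic acid, which apparently lets Siglecs on some B cells grab them. Since the sugar is what binds, neither your exclusions nor a second colour will help, and merely deleting those cells could lose specific ones.

Add 10 µg/mL unlabelled anti-Siglec-9 before the probes. Then total only the cells with their type's two fluorochromes and no others, reporting the rest separately. This fix is not widely tested, so run an unblocked portion of the same tonsil alongside. Triple binders should fall, while single-type cells should stay.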